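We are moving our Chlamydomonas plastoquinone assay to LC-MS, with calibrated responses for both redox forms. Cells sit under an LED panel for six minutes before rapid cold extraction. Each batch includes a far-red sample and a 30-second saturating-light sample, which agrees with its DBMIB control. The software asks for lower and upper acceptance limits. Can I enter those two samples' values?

Don't use them as acceptance limits, because you could reject valid samples. Even with DBMIB agreement, brief saturation captures only rapidly accessible plastoquinone, roughly half the total. Several minutes of ordinary light can reduce nearer two-thirds, whichever detector you use. Exchange with storage pools is the likely, though unproven, explanation.

Have the software output F = PQH₂/(PQ + PQH₂) first, alongside both references. Add 100 × (F − F_ox)/(F_red − F_ox) as an index that may exceed 100%. If it does, follow F and total plastoquinone per cell over time to look for recruitment or synthesis.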